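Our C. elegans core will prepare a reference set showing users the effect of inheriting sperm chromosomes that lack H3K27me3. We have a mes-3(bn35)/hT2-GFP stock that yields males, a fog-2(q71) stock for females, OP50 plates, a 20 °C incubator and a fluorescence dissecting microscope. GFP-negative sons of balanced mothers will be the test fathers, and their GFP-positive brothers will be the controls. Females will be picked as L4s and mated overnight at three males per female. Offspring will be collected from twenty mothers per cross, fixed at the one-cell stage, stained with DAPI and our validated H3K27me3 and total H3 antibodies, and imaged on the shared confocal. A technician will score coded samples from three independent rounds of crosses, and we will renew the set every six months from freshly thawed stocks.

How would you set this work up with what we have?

The point that deserves most thought is whether the test fathers will really make unmarked sperm, since they receive MES-3 from their balanced mothers. That supply supports germline development, but both the protein and the inherited mark are diluted through many germ cell divisions, with no functional gene to replenish MES-3. I would expect, with reasonable confidence, fertile adult sons whose sperm carry little or no detectable H3K27me3. Breeding a further mutant generation therefore seems unnecessary.

The fog-2 oocytes do contain active PRC2, which might in principle methylate the incoming chromosomes. In the early embryo, however, it mainly maintains existing marks, and fixation at the one-cell stage leaves little time for anything else. The expected picture is a marked maternal set beside an unmarked paternal set, with both marked in controls. Poor antibody penetration is unlikely to mimic this, because the maternal chromosomes provide a positive control in each embryo and total H3 shows whether paternal chromatin is accessible.

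Self-progeny cannot confuse the result, as fog-2 females make no sperm and picking them as L4s ensures virginity. The control fathers carry the hT2 translocation and will sire many aneuploid embryos. That would matter for comparisons of survival or adult fertility, but it should not alter whether paternal chromosomes stain in the zygote. Balancer breakdown is a modest risk, already limited by fresh thaws and likely to show up as disagreement among the three coded rounds.

I would set this up exactly as described, crossing GFP-negative and GFP-positive brothers in parallel at 20 °C and keeping the staining, scoring and renewal schedule. It should give users a sound reference for how the sperm's chromatin state is carried into the one-cell embryo.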